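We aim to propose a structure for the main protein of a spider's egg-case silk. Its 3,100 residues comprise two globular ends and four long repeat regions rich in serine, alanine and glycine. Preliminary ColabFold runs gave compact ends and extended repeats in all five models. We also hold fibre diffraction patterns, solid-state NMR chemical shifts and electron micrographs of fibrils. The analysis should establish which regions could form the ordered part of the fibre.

An AlphaFold2 model is built from an alignment, and that alignment contains only what a search has retrieved. ColabFold's MMseqs2 search can cover globular ends while leaving repeats nearly empty, probably because it suppresses compositionally biased matches. Such repeats tend to emerge as coil, and five models sharing the alignment share its gaps. We will therefore exclude no region until we have measured its depth and searched again.

1. We will prepare fragments under about 1,000 residues, with domains intact and repeats unmasked.
2. We will run Jackhmmer on each against UniRef90, small BFD and MGnify, and pool the hits. This is the decisive change, since it can retrieve hundreds of times more sequences.
3. We will initially require 50% query coverage and 20% identity. These are workable settings that have not been optimised.
4. We will plot the non-gap count at every residue for both searches and confirm that the gain falls within the repeats. If homologues of a short end domain are filtered out, we will reduce the coverage requirement.
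5. We will generate five models with eight ensemble passes, followed by Amber relaxation. Ensemble passes resample the alignment and are set separately from recycles.
6. We will compare topologies among models, independent runs and the four repeat regions, and tabulate each domain's depth and pLDDT under both searches.

A fold that appears only with greater depth will be reported as alignment-dependent. If it recurs, we will retain it as a hypothesis even at pLDDT near 50, without interpreting atomic detail.

Support for this approach is narrow, added hits may share only composition, and AlphaFold2 can invent solenoids. We will therefore compare each candidate's simulated diffraction, predicted shifts and dimensions with our fibre and fibril measurements, and report any mismatch. Real disorder remains a possible outcome.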